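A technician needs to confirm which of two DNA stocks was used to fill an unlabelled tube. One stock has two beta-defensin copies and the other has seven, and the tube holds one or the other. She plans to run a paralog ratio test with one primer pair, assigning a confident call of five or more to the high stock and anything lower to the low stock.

**When can this kind of test mislead?** It misleads when one copy decides the answer. A primer-site variant can hide a copy, giving a repeatable call that is one short.

**Could that misidentify this tube?** No. The stocks are five copies apart. Seven read as six remains high, and two read as one remains low, so neither crosses her cut-off.

**What should she do?** She should run the single test with its usual standards, apply the cut-off and label the tube. No multi-marker confirmation is needed.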